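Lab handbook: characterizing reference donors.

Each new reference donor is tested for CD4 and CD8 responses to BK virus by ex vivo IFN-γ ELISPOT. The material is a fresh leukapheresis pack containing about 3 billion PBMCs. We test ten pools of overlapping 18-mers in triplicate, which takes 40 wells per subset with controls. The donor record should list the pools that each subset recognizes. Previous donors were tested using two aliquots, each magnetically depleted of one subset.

Continue with the two depletions. Discarding bead-bound cells matters when blood is scarce, and in that case a single anti-CD8 separation, with the bound cells plated on their beads, halves the sample needed. Here the whole assay takes 40 million cells, little more than 1% of the pack. Saving half of that would not repay validating a different preparation.

1. Set aside two aliquots of 20 million PBMCs and freeze the remainder. Each aliquot supplies 40 wells at 500,000 starting cells per well. Scale up slightly if you want a pipetting margin.
2. Dilute each to 6 million/ml in PBS with 2% serum, so that capture conditions stay consistent between donors.
3. Add washed anti-CD4 Dynabeads to one and anti-CD8 Dynabeads to the other, allowing five to ten per expected target cell. Rock at 4°C for 20 minutes. Movement keeps the beads suspended, and cold limits their uptake by monocytes.
4. Collect the free cells on the magnet and repeat the clearance to catch stray beads. Discard the bound material, since neither assay needs it.
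5. Check by flow cytometry, where available, that depletion exceeds 95%. Leftover cells could credit a response to the wrong subset.
6. Pellet each preparation, resuspend it in 4 ml of culture medium per 20 million starting cells, and plate 100 µl per well. This keeps both assays on the same input basis.
7. Add each peptide at 3.3 µg/ml to CD4-depleted wells and 0.33 µg/ml to CD8-depleted wells. CD8 cells need the larger amount of an 18-mer, while CD4 counts may suffer at that level. Evidence for the latter is sparse, so confirm it by titrating in a few responders.
8. Include DMSO controls matched to each dose and a mitogen control, to establish background and show that the cells can respond.
9. Develop after 24 hours and record spots per 500,000 starting PBMCs, so that all donors are reported in the same units.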